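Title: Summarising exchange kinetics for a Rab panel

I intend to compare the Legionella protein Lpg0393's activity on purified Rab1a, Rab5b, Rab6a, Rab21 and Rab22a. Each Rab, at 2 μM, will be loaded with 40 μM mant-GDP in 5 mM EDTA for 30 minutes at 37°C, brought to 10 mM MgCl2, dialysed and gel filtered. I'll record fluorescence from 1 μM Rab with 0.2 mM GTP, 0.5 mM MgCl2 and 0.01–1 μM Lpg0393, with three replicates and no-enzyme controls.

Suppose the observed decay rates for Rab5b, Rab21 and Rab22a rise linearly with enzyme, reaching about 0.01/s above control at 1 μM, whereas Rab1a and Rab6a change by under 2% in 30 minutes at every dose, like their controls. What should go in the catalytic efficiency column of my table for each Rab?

Enter about 1 × 10⁴ M⁻¹ s⁻¹ for each of Rab5b, Rab21 and Rab22a. For Rab1a and Rab6a, enter "no detectable activity", with a footnote saying that you tested up to 1 μM Lpg0393 for 30 minutes.

When the observed rate rises linearly with enzyme, it follows k_obs = k_intrinsic + (kcat/Km) × [enzyme], so the catalytic efficiency is the slope. An increase of 0.01 s⁻¹ at 1 × 10⁻⁶ M gives 10⁴ M⁻¹ s⁻¹. Use each Rab's fitted slope across all doses, with the error from your three replicates. As there is no saturation, you cannot report kcat and Km separately.

Flat traces do raise the question of whether Rab1a and Rab6a were carrying mant-GDP that could report release. Failed loading is unlikely with this procedure. EDTA removes the magnesium that holds nucleotide in place, a twentyfold excess of mant-GDP displaces most of the original nucleotide, and restoring magnesium traps the label. This is a routine way to load both Rabs, and both normally lose fluorescence when they release it. Dialysis and gel filtration then remove free label, so an unloaded preparation would be obvious from a starting signal close to that of buffer. The flat controls are also reasonable, since these Rabs release GDP very slowly in the presence of magnesium.

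The contrast is large. At 0.01 s⁻¹, the responsive Rabs have a half-time of about 70 seconds. If full release would roughly halve the fluorescence, a change of under 2% in 1,800 seconds corresponds to a rate below about 2 × 10⁻⁵ s⁻¹. That puts any efficiency for Rab1a and Rab6a below roughly 20 M⁻¹ s⁻¹, several hundredfold lower than for the other three. Within your panel, Lpg0393 is selective for the Rab5 subfamily.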